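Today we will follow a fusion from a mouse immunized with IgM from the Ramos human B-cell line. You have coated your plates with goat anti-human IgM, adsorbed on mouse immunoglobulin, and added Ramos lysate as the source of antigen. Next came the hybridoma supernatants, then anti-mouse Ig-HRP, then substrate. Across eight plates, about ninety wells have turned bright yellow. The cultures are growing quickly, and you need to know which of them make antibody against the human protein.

Ask yourselves what that color proves. It proves that mouse antibody stayed in the well, and your goat coat may be what held it there. Human and mouse μ chains share epitopes, and mouse Ig adsorbents are mostly IgG, which probably explains why adsorbed serum can still catch mouse IgM. Every IgM secretor in your fusion could therefore look like a hit. Medium blanks and IgG controls won't warn you, and adsorbing the conjugate on human IgM won't help.

The step that matters most is to screen in parallel with protein G-HRP, which sees IgG but neither mouse nor human IgM. Coat those plates with F(ab')2 anti-human IgM, because protein G would bind an intact goat coat. Keep your original assay too, since protein G may miss weak IgG hits.

Next, run irrelevant mouse IgM and IgG at supernatant-like concentrations, with and without lysate, keeping your antisera cross-adsorbed. Include uncoated, blocked wells. An IgM signal that needs the coat but no lysate indicates cross-capture. With protein G, that IgM should read at background while a known mouse IgG against human IgM stays positive. An Fcγ-specific anti-mouse conjugate should also do if it passes these controls.

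Then isotype your hits and retest them without lysate. Those that need lysate and register with both detectors are your IgG candidates. Those seen only with anti-mouse Ig may be cross-captured IgM or weakly detected IgG, and the isotype tells you which. If you want IgM antibodies, test them on directly coated antigen, because the sandwich catches real binders and irrelevant ones alike.

Finally, confirm candidates on purified antigen and on IgM-positive and IgM-negative cells, since other lysate proteins can be co-captured. The evidence for this artifact is limited and qualitative, and antisera differ, so put every new lot through those controls.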